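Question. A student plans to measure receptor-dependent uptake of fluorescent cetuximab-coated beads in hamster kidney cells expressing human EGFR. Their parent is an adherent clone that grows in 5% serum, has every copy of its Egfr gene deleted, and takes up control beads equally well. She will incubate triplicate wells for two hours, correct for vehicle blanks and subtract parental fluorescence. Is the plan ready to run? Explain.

Model answer. The design lets a parent stock define zero. Such stocks can have properties of their own that distort a comparison. An inbred fly stock, for example, may hatch so poorly that it conceals a mutation's harm to embryos.

The corresponding danger here is that the antibody binds the host's version of its target. Ordinary hamster J cells admit a little EGFR-targeted material by a route that cetuximab blocks, probably hamster EGFR, and so overstate background.

That requires the host to make the receptor, and this clone has no gene for it. Equal uptake of control beads also shows that the parent fairly represents nonspecific entry.

The plan is therefore ready. She should dose and wash both lines identically, remove their respective vehicle blanks, and take engineered minus parental fluorescence as receptor-dependent uptake.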